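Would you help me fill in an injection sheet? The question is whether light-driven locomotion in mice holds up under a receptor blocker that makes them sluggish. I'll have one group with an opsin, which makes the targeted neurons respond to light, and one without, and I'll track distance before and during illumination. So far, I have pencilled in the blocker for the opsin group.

Put both groups down for blocker and vehicle, counterbalanced, with identical light. After 1 mg/kg raclopride, a dopamine blocker, even opsin-free mice walk more during green pulses to the ventral hippocampus, although undrugged ones don't. Your combination might do likewise and imitate a surviving effect, so compare drugged, tethered controls with the laser on and off.

Score absolute changes, meaning light-on minus baseline distance per minute, separately for each treatment. Say the effect holds up only if drugged opsin mice reliably increase more than drugged controls.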